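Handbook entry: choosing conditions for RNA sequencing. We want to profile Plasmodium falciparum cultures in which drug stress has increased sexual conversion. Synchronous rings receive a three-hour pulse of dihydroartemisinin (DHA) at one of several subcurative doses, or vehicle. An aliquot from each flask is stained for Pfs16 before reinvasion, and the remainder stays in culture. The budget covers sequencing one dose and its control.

Picking the dose with the most Pfs16-positive parasites can mislead, because DHA can raise same-cycle staining without yielding extra gametocytes. Evidence for this is limited, so check your flasks.

1. Add N-acetylglucosamine after washout (day 0) to stop asexual multiplication.
2. Record each flask's day-1 parasitaemia as its denominator.
3. Count unmistakably D-shaped or elongated gametocytes on day-4 Giemsa smears, since shape demonstrates development.
4. Calculate conversion as 100 × day-4 gametocytaemia / day-1 parasitaemia.
5. Select a dose as inducing only if this rate, or an independent reporter, exceeds vehicle. Otherwise you may sequence only a marker response.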